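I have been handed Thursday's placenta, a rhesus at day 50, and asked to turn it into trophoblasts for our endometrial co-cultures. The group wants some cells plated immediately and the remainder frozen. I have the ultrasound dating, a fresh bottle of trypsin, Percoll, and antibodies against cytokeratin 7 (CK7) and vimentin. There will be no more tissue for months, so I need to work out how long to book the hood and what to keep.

Most people would take the first three digests and discard the remaining tissue as a source of fibroblasts. That could cost me the preparation. At this age, the opening rounds tend to give debris and scant cells that neither stick nor freeze well. Rounds 4–8 should be much richer, and stroma need not be a problem after the gradient and plating. I will allow for 200 minutes of digestion plus handling.

1. I will wash and mince the villi and keep every digest at 37 °C.
2. Round 1 gets 0.1% trypsin and round 2 gets 0.2%, for 10 minutes apiece without shaking.
3. Rounds 3–8 each get 0.2% for 30 minutes with shaking. Every time, I will let the fragments sink, remove the supernatant and add serum to 10%.
4. Ordinarily I would pellet and combine 4–8, excluding 1–3 from the stock. Since this trypsin lot is untried, I will carry all eight separately.
5. I will strain the resuspended pellets through gauze and nylon mesh, spin them on 30%/65% Percoll steps for 20 minutes, and wash the interface cells.
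6. Part of each goes onto collagen and part gets frozen in 10% DMSO, including a test vial.
7. At 24 hours I will co-stain CK7, vimentin and nuclei, scoring 100–200 cells per field.

My purity figure is 100 × (CK7-positive − double-positive) / total nuclei, and I want 90% or more. CK7 by itself would flatter the early rounds, where perhaps half the cells also express vimentin. What those cells are is unknown.

The boundary after round 3 rests on thin evidence, so purity, yield, attachment and the test thaws will decide what I finally pool. I will shorten future runs only if yield tails off or vimentin-only cells increase.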